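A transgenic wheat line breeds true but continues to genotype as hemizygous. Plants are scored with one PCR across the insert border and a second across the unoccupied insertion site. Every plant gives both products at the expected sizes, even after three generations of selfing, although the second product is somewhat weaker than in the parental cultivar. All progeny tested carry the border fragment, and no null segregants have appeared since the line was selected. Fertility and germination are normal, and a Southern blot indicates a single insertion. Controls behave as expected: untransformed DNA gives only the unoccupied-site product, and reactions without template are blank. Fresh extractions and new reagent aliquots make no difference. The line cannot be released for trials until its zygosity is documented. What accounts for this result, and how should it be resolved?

The line is almost certainly homozygous, and the unoccupied-site primers are amplifying a homoeologous copy on another wheat subgenome. That copy remains intact whatever the transgene's zygosity. In the parental cultivar the perfectly matched target can outcompete it, so the primers may look specific even by sequencing. Once both target alleles are interrupted, only the related copy amplifies, which would explain the weaker band. A true hemizygote should produce one quarter null progeny on selfing. A paralogue or local duplication is a less likely source of the band, but leads to the same conclusion.

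To document zygosity:

1. Sequence the unoccupied-site product from the line itself, and align it and the border fragment's flanking sequence with the A, B and D genomes. If they come from different copies, redesign the primers with their 3' ends on bases unique to the insertion's subgenome. If both match the target at distinguishing bases, suspect a local duplication and rely on steps 3 and 4.
2. Validate the new primers on the parental cultivar and a known hemizygote, or a mixture of line and parental DNA. Both should give the unoccupied-site product, while the line should not. Include an internal amplification control so that absence is meaningful.
3. Confirm dosage by digital PCR against a reference of known copy number. This also works if specific primers cannot be designed.
4. Record border PCR results for about 30 selfed progeny per candidate plant. The chance of a normally segregating hemizygote giving all positives is about 0.02%.

Existing progeny records may already suffice, so ask what the approving body accepts. If further proof is required, cross to the parental cultivar, expecting every F1 plant to carry the insert.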